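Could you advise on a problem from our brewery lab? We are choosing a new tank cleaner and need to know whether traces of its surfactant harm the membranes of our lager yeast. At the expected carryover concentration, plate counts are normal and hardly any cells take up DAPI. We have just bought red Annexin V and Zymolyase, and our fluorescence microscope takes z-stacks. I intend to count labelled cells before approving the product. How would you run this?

Record where each label sits. Healthy budding yeast expose phosphatidylserine at bud scars, and about half of a growing culture has a scar. A simple count mixes division history with injury. Subtracting a blank fails if the cleaner changes the share of mothers or wounds cells that already label.

1. Split a growing culture. Give one portion the carryover dose and the other water, starting with a three-hour exposure.
2. Loosen the walls with about 50 µg/ml Zymolyase 100T in buffered 1.2 M sorbitol for 60–90 minutes at room temperature. Tune the time until the probe gets in while scars stay recognizable.
3. Apply Annexin V for 20 minutes in calcium-containing binding buffer with sorbitol, then add Calcofluor white. Image the full cell depth in both colours.
4. Disregard patches on Calcofluor rings, which are scars. Count those on Calcofluor spots, since chitin builds up at wounds too. Record burst or evenly labelled cells separately.
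5. For each portion, divide the number of cells with any patch outside scars by all cells scored, and multiply by 100.

Scar labelling has only thin support, from wall-digested cells, so check your lager strain. Patches in the water control should fall mainly on rings, and any extra ones after exposure should fall on spots.

Your DAPI result does not yet clear the product. Calcium-dependent repair seems to shut most holes before much dye passes. Put undigested yeast in DAPI medium for 15 minutes with nothing added, cleaner, 20 mM EGTA, or cleaner plus EGTA. If only the last tube stains strongly, the cleaner probably makes wounds that normally reseal.

Base your decision on both tests. EGTA may itself make yeast more vulnerable, so that tube cannot give the injury rate in a tank. Describe the imaging result as the percentage exposing phosphatidylserine outside scars.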